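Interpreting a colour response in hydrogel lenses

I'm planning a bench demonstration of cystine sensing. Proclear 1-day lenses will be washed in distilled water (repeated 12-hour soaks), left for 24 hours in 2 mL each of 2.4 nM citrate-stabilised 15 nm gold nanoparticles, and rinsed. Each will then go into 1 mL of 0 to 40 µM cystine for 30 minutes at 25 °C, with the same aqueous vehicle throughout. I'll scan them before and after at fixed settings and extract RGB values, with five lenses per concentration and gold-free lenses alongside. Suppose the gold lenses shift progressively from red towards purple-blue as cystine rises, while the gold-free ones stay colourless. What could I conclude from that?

Your scanner responds to how much light the lens removes in three broad colour bands. Separate 15 nm gold particles absorb green light and look red, while particles brought close together couple and absorb further into the red, looking purple-blue. Adsorption on isolated particles usually shifts the peak by only a few nanometres, so a change this visible points to clustering.

Since the gold is loaded only by soaking, some might leach out during the assay. Losing particles would mainly make the lens a paler red, though. To mimic your result, leaching would have to strip most of the red particles from an already aggregated blue population within 30 minutes, and do so in step with cystine concentration. That is unlikely in a rinsed lens, and the before-and-after scans at 0 µM will show any background fading.

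Acid or salt in the vehicle could also cluster citrate-coated gold or shrink the hydrogel. Because your vehicle is the same throughout, that would affect every group alike. If cystine had no effect, all the gold lenses would stay red or shift by the same amount as the 0 µM group. The colourless gold-free lenses also exclude a colour reaction between cystine and the lens material itself.

You could therefore conclude that the gold-loaded lenses give a concentration-dependent colour response to cystine over 0 to 40 µM under these conditions, most likely because cystine reaches the particles and promotes their aggregation in or on the lens. Plotting the change in a channel ratio, such as blue to red, against concentration would give you a working calibration. That is a sound bench demonstration of sensing, with selectivity and performance in tears left as separate questions.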